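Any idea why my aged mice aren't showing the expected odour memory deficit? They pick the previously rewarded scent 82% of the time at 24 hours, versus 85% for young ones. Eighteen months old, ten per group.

My best bet is that the task is too easy. With distinct scents and thorough training, even a weakened memory can support the right choice at 24 hours, and 85% may be your practical ceiling.

Try a similar pair, such as the carvone enantiomers or 60:40 versus 40:60 mixtures. Train both ages to the same criterion, then probe unrewarded at one hour and seven days, using a fresh pair for each delay. Pilot for about 75% in young mice at the longer delay. Normal early performance followed by a steeper drop indicates forgetting, whereas early trouble suggests smell or motivation.

Ten per group can also miss a modest deficit, so score time at each scent and aim for 15 to 20 mice. If they still match, try 22 to 24 months, since many remain unimpaired at 18.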